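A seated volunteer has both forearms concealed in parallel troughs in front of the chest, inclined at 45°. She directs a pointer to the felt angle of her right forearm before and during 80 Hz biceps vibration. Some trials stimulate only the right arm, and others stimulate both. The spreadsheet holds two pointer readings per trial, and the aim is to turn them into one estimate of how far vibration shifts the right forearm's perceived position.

Vibration raises spindle firing, which signals extension. Call the added signals R and L. If the brain partly compares aligned arms, a simple model is:

Illusion = baseline − vibrated reading = aR + b(R − L).

Right-only vibration gives (a + b)R, whereas equal vibration gives aR. Their difference, bR, is roughly 2–3°, or a fifth, so pooling trials underestimates the one-arm illusion despite the pointer.

Analyse the trial types separately, then repeat with the left forearm turned outward 90° at equal elevation. The difference should almost vanish, which checks this still inferred explanation.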